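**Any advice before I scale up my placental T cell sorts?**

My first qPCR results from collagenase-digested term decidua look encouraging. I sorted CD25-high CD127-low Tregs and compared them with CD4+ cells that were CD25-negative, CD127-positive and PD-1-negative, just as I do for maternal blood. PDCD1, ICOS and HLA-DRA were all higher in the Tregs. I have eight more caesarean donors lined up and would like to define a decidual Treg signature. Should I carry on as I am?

**Best answer**

Change both tissue gates first. Your reference population is selected for being at rest, so those genes could be reporting activation common to both lineages. Decidual PD-1-high FOXP3-negative cells appear by expression to be conventional effectors, and they belong in your reference. Open it up to CD25-low/intermediate cells without filtering on PD-1, CD127 or TIGIT, and leave a margin beneath the Tregs.

Your Treg sample is probably incomplete too, since part of that population is CD127-positive in decidua. Stain CD26, which is mainly on conventional cells, and take the CD25-high CD26-low corner. Blood can still be sorted on CD25 and CD127.

Success differs among labs and the supporting data are limited, so try both schemes on a few of your donors. Fix leftover surface-stained cells and identify Tregs by FOXP3 plus Helios. For each gate, ask what share of its cells are Tregs and what share of all Tregs it catches. Balance the two, check both sorted fractions with the same stain, and then see whether your three genes still differ.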